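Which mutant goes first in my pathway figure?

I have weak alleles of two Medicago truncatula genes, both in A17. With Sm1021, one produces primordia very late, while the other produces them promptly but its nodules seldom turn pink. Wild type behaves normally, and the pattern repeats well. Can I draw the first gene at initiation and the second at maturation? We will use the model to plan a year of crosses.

Best answer: You can't place them yet, because both alleles could be impairing maturation. Sm1021 is a relatively ineffective symbiont of A17. With such a partner, a weak mutant can stall early even though a better one would carry it through to a later defect. Normal wild-type timing gives no warning, and repeats simply reproduce the same interaction.

Set up six groups at once: A17 and each mutant, with either Sm1021 or the highly compatible Sinorhizobium medicae WSM419. Equalize the inocula. Near days 4, 10 and 18, count how many primordia, white nodules and pink nodules each plant has. Measure each mutant against A17 given the same bacteria, then test for an interaction between genotype and strain.

If your first mutant starts late with both, an early placement is justified for your conditions. If it starts promptly with WSM419 yet still makes too few pink nodules, draw a later role and mark the early delay as strain-dependent. This effect has been documented only narrowly, so let your own comparison decide before you commit to crosses.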